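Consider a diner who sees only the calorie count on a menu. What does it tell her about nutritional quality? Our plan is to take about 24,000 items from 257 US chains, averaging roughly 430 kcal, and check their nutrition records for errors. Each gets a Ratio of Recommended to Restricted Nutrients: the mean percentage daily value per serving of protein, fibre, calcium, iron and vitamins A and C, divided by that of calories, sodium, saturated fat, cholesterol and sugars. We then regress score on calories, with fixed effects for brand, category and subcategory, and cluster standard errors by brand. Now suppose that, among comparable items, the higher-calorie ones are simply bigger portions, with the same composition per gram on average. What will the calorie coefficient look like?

The score divides one average of percentage daily values by another, and both are calculated for the same serving. If we double a portion without changing its recipe, we double its protein, fibre, calcium, iron and vitamins, and we also double its calories, sodium, saturated fat, cholesterol and sugars. The factor of two cancels. An item averaging 15% of daily value for recommended nutrients and 20% for restricted ones scores 0.75, and a double helping, at 30% and 40%, also scores 0.75. The score measures composition, whatever the size of the serving.

We might suspect that putting calories in the denominator, and then using them as the predictor, builds in a negative slope. That would require calories to rise without the recommended nutrients keeping pace, as when sugar or oil is added to a dish. Here the extra calories come from more of the same food, so the numerator rises in step. Shared error in recorded calories could push the slope slightly downward, but calories are only one of five terms in the denominator, and after we check the records, the remaining errors should be small beside real differences in portion size.

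Our fixed effects confine the comparison to similar items, where composition does not change systematically with calories. We should therefore expect a coefficient close to zero, with a confidence interval that will probably include zero. Among comparable dishes, the calorie count tells our diner how much food she is getting and essentially nothing about its nutritional quality.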